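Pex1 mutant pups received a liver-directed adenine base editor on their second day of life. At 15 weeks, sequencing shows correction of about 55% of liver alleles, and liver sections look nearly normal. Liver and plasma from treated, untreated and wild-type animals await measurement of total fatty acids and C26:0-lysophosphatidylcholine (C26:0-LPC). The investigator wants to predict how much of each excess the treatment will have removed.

Define rescue for any pool as R = (untreated − treated) / (untreated − wild type).

Total fatty acid analysis releases chains from their parent lipids and adds them together. If LPC carries a fraction w of the excess hepatic C26:0, it follows that R(total) = w × R(LPC) + (1 − w) × R(other).

Because w is small, R(total) can approach one while R(LPC) equals zero. Bulk recovery therefore cannot justify predicting LPC recovery. That pool has its own formation and clearance routes, possibly including supply from unedited tissues.

The algebra permits this split, and limited mouse evidence through about four months supports expecting it, although the mechanism is unresolved. Predict R near one for total liver C26:0, a small R for total plasma C26:0, and R near zero for C26:0-LPC in both liver and plasma. Diet-derived phytanic and pristanic acids, which corrected liver clears, should score near one.

Estimate each R with a confidence interval from the same animals. If the responsive lipids and the peroxisomal protein ABCD3 recover alongside histology, unchanged LPC is compatible with successful liver correction.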